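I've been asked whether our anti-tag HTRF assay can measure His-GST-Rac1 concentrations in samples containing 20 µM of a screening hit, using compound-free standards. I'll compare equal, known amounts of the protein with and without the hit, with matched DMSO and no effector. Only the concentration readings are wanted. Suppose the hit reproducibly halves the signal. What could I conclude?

This resembles a counter-screen in which the target itself carries both tags. A drop there is ambiguous, because true binding can lower the signal just as detection interference can, possibly by changing how GST fusions associate. That does harm when the drop is used to declare a compound a false hit, since a real ligand may be discarded.

This compound might well bind Rac1. But I'm only asking whether equal amounts of protein read equally, and they wouldn't. Whether the compound acts on Rac1, an antibody or the emitted light, compound-free standards would make me underestimate the concentration. Separating those causes couldn't change that answer.

I can take the comparison at face value, with no further control. I would report that the assay, calibrated this way, reads low at 20 µM compound and shouldn't be used for those samples.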